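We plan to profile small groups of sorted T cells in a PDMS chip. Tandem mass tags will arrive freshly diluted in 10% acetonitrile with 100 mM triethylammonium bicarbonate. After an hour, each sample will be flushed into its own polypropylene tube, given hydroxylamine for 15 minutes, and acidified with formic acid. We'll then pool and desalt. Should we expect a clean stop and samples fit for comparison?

The familiar concern is solvent escaping through PDMS, but that applies to neat acetonitrile, and your 10% mixture is suitable.

You are also pairing a bench recipe with a polymer device, which can go wrong when the walls don't tolerate the chemistry. Hydroxylamine followed by formic acid inside PDMS can, by an unconfirmed route, darken channels and raise bubbles that displace sample. That is why people who finish on the chip quench with Tris for an hour.

For this to happen, though, those reagents must enter the chip. Your peptides leave before either is added, so expect an ordinary, effective tube quench. Keep hydroxylamine at the usual 0.2 to 0.4% final, mix, and give each tube its 15 minutes. Add the formic acid, combine the samples and desalt on C18 as planned.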